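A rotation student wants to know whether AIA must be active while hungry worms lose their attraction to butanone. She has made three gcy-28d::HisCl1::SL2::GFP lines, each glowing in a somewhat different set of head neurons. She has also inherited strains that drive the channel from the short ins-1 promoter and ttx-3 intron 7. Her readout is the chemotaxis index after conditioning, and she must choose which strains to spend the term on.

Keep a broad line that loses learning on histamine, then knock down its channel in AIA and look for recovery.

To see why, let a be AIA's support for learning and b the support from other labeled cells. Suppose learning occurs when their sum reaches a threshold T. Silencing AIA alone leaves b. Whenever b ≥ T, the worms learn regardless of a, so the specific strains can conceal even a large contribution. Broad silencing removes both terms. Sparing AIA then leaves a, making the outcome finally depend on the neuron in question. The procedure follows from this.

1. Because each transgene removes different terms, score how frequently every neuron fluoresces in each line. Choose reliable AIA expression with additional cells.

2. To confine silencing to training, incubate food-deprived worms for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine. Wash three times and assay without histamine. Test the interaction by two-way ANOVA, requiring intact drug-free learning and intact attraction after the drug alone.

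3. To restore a, inject sense and antisense HisCl1 plasmids at equal concentrations, using the long ins-1 promoter. Learning on histamine is the decisive result. Use unc-4 to spare AVF for comparison.

4. Spreading RNA could restore b too, so direct the same promoters against GFP and check where fluorescence vanishes. Faint ASI labeling makes knockdown there hard to exclude.

5. Run the inherited drivers separately and combined, disregarding combinations that learn poorly without histamine. Normal learning here, together with rescue, suggests redundancy, although these drivers might remove only part of a.

6. Cross-check with gcy-28d::unc-103(gf), scoring its expression too. This chronic silencer cannot reveal timing, and a defect could arise from lasting inactivity or undetected expression.

The threshold model is only a plausible account. Rescue supports a circuit including AIA, but leaves the cells behind b unnamed and does not extend to appetitive learning or other odors.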